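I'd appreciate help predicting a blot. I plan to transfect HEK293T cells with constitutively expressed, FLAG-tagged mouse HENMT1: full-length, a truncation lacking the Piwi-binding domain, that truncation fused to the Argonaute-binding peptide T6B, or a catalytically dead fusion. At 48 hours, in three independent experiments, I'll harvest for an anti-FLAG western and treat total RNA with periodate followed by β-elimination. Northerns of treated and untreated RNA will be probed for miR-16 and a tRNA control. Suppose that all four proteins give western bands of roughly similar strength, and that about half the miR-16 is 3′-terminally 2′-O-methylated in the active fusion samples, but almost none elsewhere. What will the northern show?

I start with what the chemistry needs: a free terminal 2′,3′-diol, and an RNA short enough for a small change to show. Ordinary miR-16, at about 22 nucleotides, has both. Elimination removes its last nucleoside and leaves a phosphate, so it runs roughly one to two nucleotides faster. A 2′-O-methyl group blocks this, and Argonaute cannot protect anything after extraction.

Could miR-16 length variants hide the shift? They may broaden the bands, but half the signal moving should be clear beside untreated RNA on a high-resolution denaturing gel. I also wonder about the tRNA, since an attached amino acid protects its end and its length makes a shift harder to see. That limits it as a chemistry control, but miR-16 in the dead-fusion sample supplies that check.

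I therefore expect untreated miR-16 at its usual position in all four samples. After treatment, the active T6B fusion will give a doublet of roughly equal intensities, with methylated miR-16 unshifted and the remainder running faster. Full-length, truncation alone and dead fusion will show almost entirely the faster band. The tRNA should look alike across constructs, perhaps shifting slightly with treatment. Given similar expression, this indicates that protection needs both T6B targeting and catalysis.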